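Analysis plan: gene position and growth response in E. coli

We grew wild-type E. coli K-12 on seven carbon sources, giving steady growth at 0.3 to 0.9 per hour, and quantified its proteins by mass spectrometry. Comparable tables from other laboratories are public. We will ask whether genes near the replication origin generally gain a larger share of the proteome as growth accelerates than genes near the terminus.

Our slopes alone could have wrong signs and hide or reverse a positional trend, because they carry our errors and choice of media. We will therefore add every wild-type, steady-state dataset spanning at least twofold in growth rate. Within each separately, we will regress each gene's ln(copy fraction) on growth rate, obtaining slope k and standard error SE. We will correlate Σ(k/SE²)/Σ(1/SE²) with distance from the origin, then repeat everything on about 100 random subsets of conditions at several sizes. A correlation still strengthening at full size will be reported as a probable underestimate.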